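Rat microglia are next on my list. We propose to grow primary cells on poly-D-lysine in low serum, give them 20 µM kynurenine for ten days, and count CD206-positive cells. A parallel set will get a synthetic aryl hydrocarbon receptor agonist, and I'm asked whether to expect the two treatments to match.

The two share a receptor, but one is also a pathway intermediate. Over many days, an intermediate can acquire the activities of whatever cells make from it, which an unrelated mimic cannot.

Microglia can make quinolinate, so kynurenine might raise CD206 where the agonist doesn't, and we could wrongly blame the agonist's dose. In mouse macrophages, quinolinate is the likely cause of this slow rise, apparently through NMDA receptors, Foxo1 and PPARγ. For rat microglia I can only suspect it.

I won't promise a match. I'll cross vehicle, kynurenine and 20 µM quinolinate with the kynurenine 3-monooxygenase inhibitor UPF648, sample early and late, and check by mass spectrometry that quinolinate is made and falls under the block. If conversion is responsible, only kynurenine should lose its effect. If the cells make no quinolinate, or kynurenine works regardless, I'll pursue direct signalling or another branch.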